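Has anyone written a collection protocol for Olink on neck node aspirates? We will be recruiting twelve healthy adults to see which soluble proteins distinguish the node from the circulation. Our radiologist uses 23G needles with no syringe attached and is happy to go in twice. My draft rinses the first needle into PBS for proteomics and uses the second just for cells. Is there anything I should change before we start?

Yes, keep the second needle's supernatant and make its first flush your default sample. Rinsing dilutes a few microliters about a hundredfold, so low recovery can cost you more than blood does. First passes look cleaner but tend to yield less protein and vary more between donors.

Using a fresh needle per pass, flush each four times with 1 mL of ice-cold PBS into separate tubes. Spin for five minutes at 400 g, store each supernatant at −80°C, and combine only the pellets. Note any redness without excluding samples for it.

For your blood comparison, load an identical needle from a finger prick, flush with 1 mL of PBS, and process it alongside. Apply a single detection rule and count the aspirate proteins missing from that donor's control. Carryover is an unlikely explanation for those, though they were not necessarily secreted in the node.

The size of the second-pass advantage is poorly established. In your earliest donors, run both first flushes and compare that count, overall abundance and between-donor correlation.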